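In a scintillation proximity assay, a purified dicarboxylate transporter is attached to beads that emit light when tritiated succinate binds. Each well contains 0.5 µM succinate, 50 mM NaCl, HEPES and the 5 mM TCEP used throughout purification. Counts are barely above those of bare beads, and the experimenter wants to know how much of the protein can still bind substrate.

Specific counts track occupied sites. TCEP, although bulky, has three carboxylates and may occupy those sites too. Empty, substrate-bound and additive-bound sites occur in the ratio 1 : S/Kd : I/Ki, for free concentrations S and I and dissociation constants Kd and Ki. Substrate occupancy is therefore S/(S + Kd(1 + I/Ki)). With S well below Kd, a hypothetical I/Ki of 20 removes about 95% of the signal from intact protein. Before estimating active protein, repeat with β-mercaptoethanol and titrate TCEP at matched pH and sodium. Competition is unproven, so check whether extra succinate overcomes the loss.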